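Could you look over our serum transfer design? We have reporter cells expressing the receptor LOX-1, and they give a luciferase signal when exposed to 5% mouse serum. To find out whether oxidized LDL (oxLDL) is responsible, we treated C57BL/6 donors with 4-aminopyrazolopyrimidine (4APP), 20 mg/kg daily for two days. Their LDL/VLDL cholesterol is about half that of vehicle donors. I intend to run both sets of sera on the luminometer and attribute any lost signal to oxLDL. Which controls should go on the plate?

The control you need most is a measurement of oxLDL per mL of donor material. Your cells receive a fixed volume of serum, so their dose, relative to vehicle, is:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

4APP blocks lipoprotein secretion, but wild-type donors go on oxidizing what is left. Oxidation per unit can nearly double, giving 0.5 × 2 = 1. Both sets of wells could therefore glow equally even if oxLDL drives the entire signal.

Qualify the donors before running the plate.

1. Alongside the serum, collect plasma straight into EDTA and antioxidants. Let cholesterol tell you only that dosing worked.
2. Assay equal plasma volumes with E06, an antibody to oxidized phospholipids, and with an antibody to apolipoprotein B (apoB). Run native and oxidized LDL standards beside them.
3. Accept donors as depleted only if oxLDL per mL falls past a cutoff based on assay precision and the spread among vehicle donors. Keep E06/apoB as a separate result, since it describes the average particle and can climb while the dose stays constant.
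4. Isolate LDL by gel filtration, pooling donors if needed, and measure lipid hydroperoxides at matched protein concentrations. Put that value into the formula as a cross-check.
5. If the total holds steady, reduce oxidation too by using donors lacking the oxidase Nox2. Their oxLDL is low but detectable, and 4APP can lower oxLDL-dependent activity in their serum. Give each genotype its own vehicle group, because Nox2 loss has other effects.
6. Supplement depleted serum with oxidized or native LDL at equal apoB. Only oxLDL should restore the signal. Test every native batch, as preparation and storage can oxidize it.

Evidence for this offset is thin, partly indirect and confined to brief dosing in C57BL/6 mice. Its cause is unknown, so let steps 2 to 4 decide whether it holds in your donors.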